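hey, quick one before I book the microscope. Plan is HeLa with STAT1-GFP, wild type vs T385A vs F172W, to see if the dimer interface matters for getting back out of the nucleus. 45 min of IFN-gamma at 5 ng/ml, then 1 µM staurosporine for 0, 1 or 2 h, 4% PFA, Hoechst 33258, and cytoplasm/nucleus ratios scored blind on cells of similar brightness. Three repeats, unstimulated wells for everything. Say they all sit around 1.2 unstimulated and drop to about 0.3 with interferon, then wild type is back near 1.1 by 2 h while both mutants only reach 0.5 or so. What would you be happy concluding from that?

Your comparison is well matched, with the same tag, similar brightness and the same ratios before and after interferon. The first thing I'd consider is staurosporine, since it hits many kinases and can make HeLa cells shrink or begin apoptosis. Every construct gets the same exposure, though, so to explain 0.5 versus 1.1 it would have to selectively trap two different mutants while letting wild type return almost to baseline. That is much less likely than its simply shutting off JAK activity and revealing different recovery rates. Just score cells that are still spread and have intact nuclei.

I'd also ask whether equal ratios of 0.3 mean equal starting states. Nuclear accumulation can plateau, so the mutants could begin the chase with more phosphorylated STAT1. That could contribute, but wild type is already strongly nuclear and recovers almost fully, while the mutants barely move. A modest head start is unlikely to explain all of that, and extra phosphorylation would itself fit slower inactivation.

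The main limit is which step you're measuring. STAT1 has to release DNA and be dephosphorylated before it leaves, and these residues lie at the antiparallel dimer interface that favours dephosphorylation. Slow recovery therefore needn't mean faulty export, and the normal resting ratios argue against a gross shuttling defect.

I'd be happy concluding that both mutants accumulate in the nucleus in response to IFN-gamma but stay there substantially longer once signalling is blocked. Two substitutions in different domains giving the same phenotype is good support for the interface being needed for timely return to the cytoplasm. Slower dephosphorylation is the likeliest explanation, and a phospho-Tyr701 blot over the same chase, reading the GFP-fusion band, would test that. Go ahead and book the microscope.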